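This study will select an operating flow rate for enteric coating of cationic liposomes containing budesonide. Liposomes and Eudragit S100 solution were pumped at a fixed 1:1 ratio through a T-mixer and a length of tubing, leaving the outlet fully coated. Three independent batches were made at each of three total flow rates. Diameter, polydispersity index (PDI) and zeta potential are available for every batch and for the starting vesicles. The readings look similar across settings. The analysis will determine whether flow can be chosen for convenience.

The analysis will be a direct comparison of the three settings. Agreement among rates can mislead when liposomes are fed gradually into a vessel of oppositely charged polymer. There, early vesicles reverse charge and probably bind later arrivals, so every slow feed can produce similar aggregation, and a near-instant addition is needed to reveal it. In this study, both streams pass continuously through a mixer and coating is complete before collection. Fresh vesicles never enter a pool of coated ones, so no rapid-injection group is required.

1. The independent batch will be the unit of analysis. Repeat instrument readings will be averaged within each batch.
2. The starting diameter and PDI will be subtracted from each batch's coated values. A modest increase in diameter with little broadening will be considered consistent with coating.
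3. Adsorption will be confirmed by a change from positive to negative zeta potential. Zeta potential will not be used to rank settings, because it can remain steady while size changes.
4. Before formal comparison, the team will record the largest differences in diameter and PDI that would be acceptable for the product.
5. Individual batch values will be plotted against flow. Each outcome will be compared by one-way analysis of variance, with Tukey confidence intervals for the pairwise differences.
6. If the intervals lie within the acceptable margins, the most convenient flow will be adopted. If they are too wide to decide, more batches will be prepared. If a meaningful difference emerges, the setting that reproducibly gives the lowest diameter and PDI will be selected.
7. Material from the selected setting will be examined by electron microscopy, since a low PDI does not exclude clusters.

Agreement will be reported as showing that flow has no practical effect within the tested range, for this mixer and composition.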